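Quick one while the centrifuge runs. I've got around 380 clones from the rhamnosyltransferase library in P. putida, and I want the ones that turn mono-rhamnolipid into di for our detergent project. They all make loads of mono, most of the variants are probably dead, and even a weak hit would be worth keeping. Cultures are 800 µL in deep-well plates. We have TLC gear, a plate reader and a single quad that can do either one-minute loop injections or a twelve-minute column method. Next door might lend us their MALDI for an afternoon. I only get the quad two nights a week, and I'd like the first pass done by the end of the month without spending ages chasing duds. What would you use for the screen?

I'd pool the clones in eights and use the twelve-minute column method. That makes 48 pools, or about ten hours, so the first pass fits one night. Pooling suits a mostly dead library, and the column separates trace di from the excess mono that would suppress it in loop injections. Mono can also give a weak di ion, probably by picking up rhamnose in the electrospray source, so without separation a dead clone could look like a weak hit.

- Combine 50 µL of each supernatant, add an equal volume of acetonitrile and spin. Keep the original plates and glycerol stocks.
- Use negative mode with selected ion monitoring at m/z 649.4 for di and 503.3 for mono, assuming C10-C10. Divert the early salts to waste.
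- Include an empty-vector pool, blanks and a known di source. The false di ion is a positive-mode effect that may not carry over, so look for 649.4 under the empty vector's mono peak. First check that you can see one weak positive diluted eightfold, such as di spiked at 1% of one culture's mono. If you can't, use pools of four.
- Run members of positive pools individually, strongest pools first, then regrow hits in triplicate and sequence them. Require a separate peak at the di retention time, ahead of mono on C18, and a signal clearly above the empty vector.

If many pools light up, check that you aren't integrating under the mono peak. Loop injections of individual clones take about seven hours for the lot, but use them only if your weak spike stands clear of mono-only controls, and confirm by column. MALDI, with the same controls, is a reasonable backup if you lose your quad nights. TLC may miss weak hits, and plate-reader sugar assays won't distinguish di from all that mono.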